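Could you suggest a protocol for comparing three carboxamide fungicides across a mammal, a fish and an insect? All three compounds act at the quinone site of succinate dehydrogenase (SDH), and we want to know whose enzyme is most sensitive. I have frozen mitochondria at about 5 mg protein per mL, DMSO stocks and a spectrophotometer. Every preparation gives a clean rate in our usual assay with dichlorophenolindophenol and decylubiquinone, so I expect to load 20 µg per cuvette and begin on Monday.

Monday's curves would probably make the fungicides look too weak, and they could put the species in the wrong order. Decylubiquinone competes for the site your compounds occupy. With simple competition, IC50 = Ki × (1 + [Q]/Km), and the Km for quinone can vary among species. Leave it out and measure succinate:cytochrome c reductase, which runs on the quinone already in the membrane.

1. Prepare 20 mM phosphate at pH 7.5 with 0.1 mM EDTA, 10 mM succinate, 0.3 mM cyanide and 3 µM rotenone. Omit antimycin, since you need complex III.

2. Load similar uninhibited SDH activity for each species. The activity present affects IC50, and 20 µg of each preparation may supply quite different amounts.

3. Preincubate with succinate and then fungicide, from nanomolar levels to several hundred micromolar if it stays dissolved. Hold DMSO constant.

4. Add 50 µM oxidized cytochrome c and record the rise at 550 nm. Subtract the rate that persists in 10 mM malonate.

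5. Fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the vehicle rate and h the slope.

6. Repeat for every compound and species with 20 mM glycerol-3-phosphate replacing succinate. This route skips SDH but shares native quinone and complex III. A much higher IC50, usually over tenfold, points to SDH.

7. If that route is inhibited, test glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase, whose added quinol makes its IC50 only indicative. When a control IC50 nears the succinate value, report that both complexes may contribute. Should complex III prove defective or more sensitive, switch to a defined quinone titration.

The size of the quinone bias for SDH is uncertain. You can gauge it by adding 80 µM decylubiquinone to partly inhibited and vehicle cuvettes, where percent inhibition should drop. Present your IC50s as properties of the pathway under these conditions, since they give neither binding constants nor toxicity to the animals.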